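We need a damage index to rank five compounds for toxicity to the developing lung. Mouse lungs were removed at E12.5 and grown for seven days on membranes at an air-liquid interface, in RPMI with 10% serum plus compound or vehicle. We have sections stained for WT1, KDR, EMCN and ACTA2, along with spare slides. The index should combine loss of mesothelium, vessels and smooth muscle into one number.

A stained structure appears when its cells are present, those cells express the marker, and the assay detects it. Roughly, signal = cell abundance × expression per cell × detection efficiency. Signal therefore tracks abundance only when the other two terms hold steady.

A week of culture can break that link without any compound. WT1, ALDH1A2 and KDR can lose their embryonic patterns in controls, whereas EMCN, ACTA2, TAGLN and POSTN tend to keep theirs. An index that expects a mesothelial rim, even on the air-facing side, would count ordinary culture effects as toxicity.

The remedy follows term by term:

1. Establish detection by staining uncultured E14.5 lung alongside the explants.
2. Establish faithful expression by requiring the expected pattern across independent day-seven vehicle controls.
3. Build the index only from passing markers, starting with EMCN and ACTA2. Unless validated, mesothelium is "not assessable" and contributes nothing.
4. Score coded controls, and revise the index if they appear damaged.

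The evidence for these failures is limited and qualitative, so let your controls decide which markers stay.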